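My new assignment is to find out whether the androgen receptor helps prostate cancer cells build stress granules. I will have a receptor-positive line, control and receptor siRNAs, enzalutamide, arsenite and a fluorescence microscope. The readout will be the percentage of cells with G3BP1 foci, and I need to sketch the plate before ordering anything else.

I need conditions where a lag can show. In LNCaP cells, receptor siRNA slows assembly under enzalutamide plus mild arsenite, but the difference is gone by 75 minutes or above about 100 µM arsenite. A routine strong dose would miss it. I'll pretreat for 24 hours, starting with 10 µM enzalutamide, add 20 µM arsenite, and fix at 30, 60 and 75 minutes. Vehicle and single treatments will check that my line needs both agents. The known delay rests on one siRNA, so I'll order an independent one and require agreement before crediting the receptor.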